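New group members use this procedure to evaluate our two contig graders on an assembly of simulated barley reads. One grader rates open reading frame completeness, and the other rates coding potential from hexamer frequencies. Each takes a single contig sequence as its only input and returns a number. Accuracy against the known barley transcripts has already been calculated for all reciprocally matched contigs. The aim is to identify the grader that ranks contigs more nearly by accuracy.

1. Retain every matched contig. A second comparison without bottom scores is needed when read-based scorers strip accurate, redundant contigs of their shared reads. These graders see one sequence and no reads, so redundancy cannot depress their scores.
2. Correlate each grader with accuracy once, using Spearman's coefficient with average ranks for ties, because the question concerns ordering. Low scores on accurate contigs count as real grading errors.
3. Record the contig total, both coefficients and their difference. Attach a paired bootstrap interval, since both graders assessed the same contigs.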